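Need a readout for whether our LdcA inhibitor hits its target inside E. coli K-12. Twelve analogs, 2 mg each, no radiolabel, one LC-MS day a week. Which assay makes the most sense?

Measure substrate accumulation by targeted LC-MS. Inhibiting LdcA should raise UDP-MurNAc-tetrapeptide (m/z 1121.3, negative mode), which you can normalize to UDP-MurNAc-pentapeptide (1192.3).

Treat 5 mL early-log cultures at 10 and 100 µM for two hours, with DMSO and an ldcA deletion as controls. Wash cold, boil the pellets in 100 µL of water for 10 minutes, spin and run on C18. Duplicates use under 0.5 mg per analog and fit one day at 10 minutes per injection. Confirm the deletion's signal first, and freeze extracts until your slot.

A hit should shift the profile toward the deletion's, dose-dependently. Retest negatives in a tolC mutant to check for efflux. Don't rely on MICs, since losing LdcA mainly causes lysis in stationary phase.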